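In the mouse retina, one class of starburst cell looks normal when the gene Sema6a is interrupted by an inserted trap. You would think those cells didn't need it. Delete the gene outright, though, and their branches cover much less ground. The trap probably lets some working product through.

Now take people learning to reach with a rotated cursor. To measure unconscious adaptation, we occasionally tell them to drop their deliberate strategy. They probably keep a little, and because strategy is stronger early in a second session, unconscious learning seems to improve when it hasn't.

Both experimenters believe that they have removed something which they have probably only reduced. Carry that into a scanner suite.

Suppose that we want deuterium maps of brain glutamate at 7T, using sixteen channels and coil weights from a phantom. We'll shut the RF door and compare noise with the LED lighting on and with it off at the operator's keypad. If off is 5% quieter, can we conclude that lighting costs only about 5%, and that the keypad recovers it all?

Look at what we have chosen for zero. A difference measured from a partly active baseline understates the whole effect. The keypad is our gene trap, or our request to stop aiming, and we have nothing yet to match the deletion. Lighting can remain noisy at 46 MHz after the lamps go out, probably because the drivers still have power. Our 5% covers only what the keypad removes. The remainder might be nothing or might be much larger, and no analogy will tell us which.

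Our deletion is the lighting circuit breaker, which may be in the technical room. Have facilities confirm that safety systems run without it. Then measure noise repeatedly in all three states, without transmitting, and divide each standard deviation by the breaker-off value. A ratio R costs R² times the averaging. Unless the keypad proves equally quiet, switch off the breaker for phantom and participant alike, and restore it before bringing the participant out.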